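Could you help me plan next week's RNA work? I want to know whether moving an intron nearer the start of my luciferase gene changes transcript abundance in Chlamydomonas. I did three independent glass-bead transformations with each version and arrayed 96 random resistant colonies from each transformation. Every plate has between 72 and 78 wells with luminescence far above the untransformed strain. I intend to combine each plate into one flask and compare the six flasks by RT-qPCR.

Go ahead with your six flasks. What decides this is the share of clones that express, and yours is at least three quarters for both versions.

Random nuclear transformants are often mostly non-expressers. When only about a third or fewer express, their transcript can be diluted toward background, and RT-qPCR may miss a difference that is obvious by luciferase. I would then have you screen equal numbers and take RNA from the five brightest clones of each version. Your plates show no such shortage, and choosing winners would cost you the population average.

1. Grow the clones under identical conditions and combine roughly equal cell numbers from every well of a plate. Keep the transformations apart, since each flask is one biological sample.
2. Grow the untransformed strain alongside, and harvest everything at the same density and time of day.
3. Measure luciferase in an aliquot of each flask. Subtract the parental reading and divide by chlorophyll fluorescence.
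4. Extract RNA, treat it with DNase, and make cDNA, including reactions without reverse transcriptase.
5. Amplify the transgene and a stable reference gene, using a transgene amplicon shared by both versions and primers with near-complete efficiency.
6. Subtract reference Cq from transgene Cq to get ΔCq. Subtract the original version's mean ΔCq to get ΔΔCq, and calculate 2^(−ΔΔCq).
7. Report that fold change with its spread across transformations, and list the fraction expressing and the pool activity separately.

The concern about pooling has limited support, and results vary between laboratories, so let your own controls confirm the choice. The transgene should amplify well before anything in the parental or no-reverse-transcriptase wells, and RNA levels should broadly follow light output in the same flasks.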